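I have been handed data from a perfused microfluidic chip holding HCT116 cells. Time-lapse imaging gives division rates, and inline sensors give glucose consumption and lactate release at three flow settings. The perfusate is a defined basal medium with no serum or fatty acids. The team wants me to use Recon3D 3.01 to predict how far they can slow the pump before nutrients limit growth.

Before simulating any flow rate, I must give the model a way to make Rtotal, Rtotal2 and Rtotal3. Its phospholipids need these generic tails, but its own acyl-CoAs never reach them. I will add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, followed by Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.

Could I skip this? With sinks shut, every pump setting would look like starvation. With the defaults, a triglyceride sink would keep feeding the cells however slowly the pump ran. Neither gives me a trustworthy threshold.

So I will patch, close sinks and demands, admit only perfusate ingredients and oxygen, and leave secretion alone. One unavailable donor would stall everything, so each gets a temporary demand test. I need to check the octadecadienoyl isomer, since these cells cannot make linoleate. Then I want to see phospholipids and growth with perfusate, and no ATP or carbon with uptake closed.

Only then will I apply the sensor rates and scan the flow. My equal donor ratio is a guess, so I will report lipid fluxes as unvalidated.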